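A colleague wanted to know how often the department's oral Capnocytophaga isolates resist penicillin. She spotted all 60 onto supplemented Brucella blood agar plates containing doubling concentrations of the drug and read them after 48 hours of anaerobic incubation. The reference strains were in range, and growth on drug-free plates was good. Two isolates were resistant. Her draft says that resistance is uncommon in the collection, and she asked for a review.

Report the rate as measured, 2 of 60 or about 3%, with its 95% confidence interval of roughly 1% to 11%. A low penicillin resistance rate in Capnocytophaga is doubtful when it comes from gradient strips, which can read inhibitory concentrations too low and make resistant isolates look susceptible. Those susceptible results then need confirming by agar dilution. She, however, put the drug into the plates at doubling concentrations, so every isolate has already been tested by that reference method. Her conclusion stands, and no retesting is needed.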